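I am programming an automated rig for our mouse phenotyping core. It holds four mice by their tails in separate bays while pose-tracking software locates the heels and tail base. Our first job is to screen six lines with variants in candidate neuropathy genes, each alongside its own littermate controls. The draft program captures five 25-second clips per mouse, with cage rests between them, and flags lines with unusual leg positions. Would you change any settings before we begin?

Replace the clips with one six-minute capture without rests. Even perfect tracking cannot detect closure that has yet to begin, and mild mutants may stay open for two minutes before narrowing. Normal mice mostly stay open throughout.

Obtain approval for that duration and have an operator release distressed animals. Compute the heel-to-tail-base-to-heel angle, excluding twists and climbs, and average it per mouse over minutes 1–2 and 4–5. Flag lines whose late values fall below their controls. Export every minute as well, since this timing is established in only one model.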